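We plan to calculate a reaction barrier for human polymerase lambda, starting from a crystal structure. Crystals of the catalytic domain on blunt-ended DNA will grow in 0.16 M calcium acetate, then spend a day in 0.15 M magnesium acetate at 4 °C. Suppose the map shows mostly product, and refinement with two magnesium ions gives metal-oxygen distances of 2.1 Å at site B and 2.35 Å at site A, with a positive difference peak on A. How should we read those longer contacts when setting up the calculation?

A hasty calculation would treat site A as magnesium with stretched bonds and could give a barrier for the wrong metal. Calcium can still be the majority ion there after such a soak. That finding rests only on occupancy refinement in one crystal form, so work out what your own data require.

1. A map averages over many molecules at freezing, and each site has its own population of ions. Site B therefore cannot identify site A. Product accumulates throughout the soak, so it cannot identify the final occupant either.

2. X-rays scatter from electrons. Magnesium and sodium ions have 10 each, and a calcium ion has 18. A full site with calcium fraction f and the remainder magnesium scatters roughly as 18f + 10(1 − f) = 10 + 8f electrons.

3. A magnesium model leaves about 8f electrons unexplained. These appear as positive difference density or are absorbed into an unusually low B-factor, so inspect both.

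4. Magnesium lies about 2.1 Å from its oxygen ligands, while sodium and calcium lie near 2.4 Å. Restrain these distances loosely so that the data can distinguish them.

5. Scattering alone confuses magnesium with sodium, and distance alone confuses sodium with calcium. You therefore need three refinements of site A, judged on both: magnesium, sodium and a calcium/magnesium mixture with refined occupancies.

6. Since 10/18 is a little over half, a roughly half-occupied calcium can mimic sodium on both counts. Resolve that case with an anomalous difference map, checking that sulfur or phosphorus peaks are visible and using a longer wavelength if needed.

Your supposed result combines long contacts with excess density, which points to calcium, although it does not show that calcium made the product. Include calcium, refine its occupancy, and do not use this geometry as the two-magnesium state in your calculation.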